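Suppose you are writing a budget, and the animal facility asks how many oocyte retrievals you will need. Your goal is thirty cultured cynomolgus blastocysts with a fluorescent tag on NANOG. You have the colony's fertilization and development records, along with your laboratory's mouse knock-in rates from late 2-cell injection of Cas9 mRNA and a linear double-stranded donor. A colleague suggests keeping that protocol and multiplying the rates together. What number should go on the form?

The arithmetic is short. Retrievals equal 30 divided by the product of z and y, where z is usable zygotes per retrieval and y is correctly tagged blastocysts per injected embryo. But y depends heavily on when you inject, and your colleague's plan is likely to leave you short.

Mice reward you for waiting until two cells. In cynomolgus embryos, expect that wait to cost you much of your yield. Could you wait until four cells, nearer their genome activation? Expect worse still, even if you inject every blastomere. Success per cell can fall faster than the extra cells make up for it. We don't know why, and the ranking has a slender evidence base, but your budget should assume zygotes.

So measure y in a pilot. First, start looking about six hours after sperm injection, and inject 1–3 picolitres when you see two pronuclei. Use Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and a donor with roughly 800-base arms at 100 ng/µl.

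Second, hold back the rival repair pathway, microhomology-mediated end joining. Add CasRx mRNA at 100 ng/µl and three or four guides against POLQ transcripts at 50 ng/µl each. You might get about half again as many positives, though your locus may differ.

Third, split each of at least three collections between POLQ and control guides, and compare within collections. Verify the knockdown by quantitative RT-PCR, sequence both junctions, and keep arrested embryos in your denominator. If your colleague still favours a later stage, it has to beat a concurrent zygote group.

Now put your measured y into the formula, round up, and allow a margin for variation between collections. Remember that this number covers cultured embryos only. It tells you nothing about live births, and the genomic safety of the knockdown remains largely unexamined.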